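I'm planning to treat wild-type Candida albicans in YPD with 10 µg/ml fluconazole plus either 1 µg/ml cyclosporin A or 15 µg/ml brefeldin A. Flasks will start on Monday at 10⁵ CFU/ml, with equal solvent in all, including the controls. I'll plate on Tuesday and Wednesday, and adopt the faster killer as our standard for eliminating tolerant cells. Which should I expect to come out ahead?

Many people would first ask whether solvent toxicity could favour one arm, but you have matched it throughout.

My concern is that you will judge an ongoing treatment by its first blow. Organisms under prolonged pressure often respond less than newly exposed ones. In mammalian cells, for example, markers that rise sharply with acute stress can look normal under mild chronic stress, possibly because feedback quiets them. Tuesday's plates will capture your acute response, whereas tolerance is slow growth that emerges over days. You could easily declare the partners interchangeable and adopt one that lets the yeast return.

Which one fades is a matter of observation, and the evidence is narrow, though it covers your conditions. Expect roughly a tie at 24 h. By 72 h, expect the cyclosporin cultures to be proliferating and the brefeldin cultures to be at or below about 10 cells/ml. The reason isn't known, and the regrowth won't mean that your assay has failed. Early killing simply doesn't tell you whether killing will last.

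So count Monday's starting cultures, and keep every flask until Thursday, however clear it looks. Wash the cells and spread 100 µl undiluted on drug-free agar, with enough dilutions to count a recovered culture. Choose your standard by the log drop in viable count between 0 and 72 h.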